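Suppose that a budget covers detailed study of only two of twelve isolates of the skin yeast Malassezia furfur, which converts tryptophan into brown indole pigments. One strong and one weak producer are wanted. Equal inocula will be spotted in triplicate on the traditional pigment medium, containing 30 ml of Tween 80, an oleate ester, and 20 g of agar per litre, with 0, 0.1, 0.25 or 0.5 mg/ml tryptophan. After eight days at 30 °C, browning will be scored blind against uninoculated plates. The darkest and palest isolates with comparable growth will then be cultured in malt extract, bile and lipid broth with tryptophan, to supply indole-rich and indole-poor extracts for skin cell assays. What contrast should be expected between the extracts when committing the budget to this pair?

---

Would an isolate that stays pale on this agar also make few indoles in broth? That depends on why it is pale, so I first need to consider what the plate demands of it.

Could the colour simply be chemical? Tween 80 forms peroxides that can oxidise tryptophan, but uninoculated plates reveal that background, and the tryptophan-free spots reveal unrelated browning. Could pale isolates just use Tween poorly? Requiring comparable growth largely deals with that. Neither worries me much.

Is tryptophan really the only nitrogen source? At 0.1 mg/ml it supplies about 14 mg of nitrogen per litre. If agar contained just 0.1% nitrogen, it would add 20 mg, though not all would be usable. Matching growth may therefore not mean matching tryptophan consumption. More importantly, pigment formation is favoured when tryptophan is the dominant nitrogen source, and malt extract and bile bring other nitrogen compounds. The dark isolate could lose much of its advantage in broth, while the pale one, given sugar and different lipids, could grow well and convert more tryptophan overall.

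Does pale even mean poor in indoles? The yeast transaminates tryptophan to indolepyruvate, which reacts onward, largely spontaneously, into many products. Browning reflects oxidation and condensation as well as precursor supply, and products such as indoleacetic acid and indolecarbaldehyde are nearly colourless. With 0.5 mg/ml tryptophan being about 2.4 mM, even 1% conversion gives roughly 24 µM of indole units. Some Malassezia indoles activate the aryl hydrocarbon receptor at nanomolar concentrations, so both extracts could saturate a skin cell response.

I would expect a smaller contrast than the plates suggest, with a real risk of none or a reversal. I am fairly sure the pale isolate will yield active indoles, but cannot predict a fold difference. Before committing the budget, grow all twelve in small volumes of the actual broth and choose the pair by chromatographically measured indoles per unit biomass, with uninoculated broth as the blank.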